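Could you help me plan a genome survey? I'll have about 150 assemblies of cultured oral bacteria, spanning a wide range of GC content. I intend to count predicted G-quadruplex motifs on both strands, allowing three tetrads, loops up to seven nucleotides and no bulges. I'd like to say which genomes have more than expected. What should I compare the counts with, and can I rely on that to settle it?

Use two references, because you should expect only about one in five calls from a genome-wide shuffle to survive a local one.

Shuffle each contig with dinucleotides preserved, then repeat from the original assembly within non-overlapping 1-kb windows. Start with 10–50 copies of each kind, or more when hits are very scarce, and keep your scanner settings constant. Compare each real count with both averages by one-sided Poisson tests, using Benjamini–Hochberg adjustment across genomes. If either shows an excess, tabulate the motifs that occur repeatedly. Treat a changed verdict with little change in expectation as borderline.

Is this sure to settle it? No. It shows whether your conclusion depends on scale. The best window size isn't established, and local shuffling can absorb real signal because it reuses the motifs' guanines. It also can't tell diffuse G-rich background from repeats or clusters, so a lost call doesn't make the motifs accidental.

Publish both results. Describe locally vanishing excess as shared with neighboring sequence, and call genomes that pass both tests enriched, without claiming selection.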